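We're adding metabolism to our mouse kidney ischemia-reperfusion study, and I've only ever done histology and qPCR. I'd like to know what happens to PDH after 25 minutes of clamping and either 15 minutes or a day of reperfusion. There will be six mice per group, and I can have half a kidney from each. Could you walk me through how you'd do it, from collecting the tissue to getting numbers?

I'd measure PDH activity and inhibitory Ser293 phosphorylation, with time-matched shams. Under anaesthesia, take the kidney first and freeze-clamp your half within seconds, since phosphorylation shifts quickly. Powder it under liquid nitrogen and store at −80°C.

For activity, extract about 20 mg following a PDH immunocapture kit's instructions, adding 10 mM fluoride and 5 mM dichloroacetate to preserve phosphorylation. Run duplicates and report slope per mg protein, establishing the linear range on spare kidney first.

Lyse another 20 mg in RIPA with protease and phosphatase inhibitors. Blot 20 µg for phospho-Ser293 and total PDHA1, and calculate their ratio. Also compare PDHA1 against total protein, since tubule loss by 24 hours can itself lower activity.

Reperfusion oxidants might also inhibit PDH's DLAT subunit regardless of phosphorylation, so extract without reductants. Evidence is mixed, so if activity falls unexplained, check whether DTT restores it.

Analyse by two-way ANOVA (surgery and time), with one value per mouse.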